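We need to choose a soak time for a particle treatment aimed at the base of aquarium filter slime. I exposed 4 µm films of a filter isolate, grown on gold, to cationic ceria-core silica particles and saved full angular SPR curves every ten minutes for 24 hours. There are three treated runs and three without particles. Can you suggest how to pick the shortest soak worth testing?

Most people would wait for the resonance angle to exceed baseline, but that could greatly overestimate your soak. Loosening can drive it downward for some eight hours regardless of penetration. The faint waveguide feature may disappear altogether.

Instead, fit each unrescaled dip's minimum reflectivity, which arriving particles raise through scattering. Subtract its injection value and the control's change. Start testing at the earliest time this stays above control and replicate variation. Verify arrival then by confocal imaging, since supporting evidence is limited and restructuring can mimic the signal.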